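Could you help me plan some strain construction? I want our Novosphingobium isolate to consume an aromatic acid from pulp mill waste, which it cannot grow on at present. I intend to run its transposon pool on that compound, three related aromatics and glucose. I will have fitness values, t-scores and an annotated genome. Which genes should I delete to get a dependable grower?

Start with an in-frame deletion of the top hit, grown in replicate beside the wild type with your compound as sole carbon source. A huge score does not guarantee good growth.

Keep every regulator that scores positively on the target, however modestly, and has fitness above 1 with t above 4 on at least one test aromatic. If the first deletion grows poorly, choose a partner strongly enriched on a related aromatic but not glucose, preferably beside catabolic genes. Delete it too, even if its loss alone gives no growth. That combination gives robust growth in Ralstonia on glutarate, though it is not established for aromatics or your organism.

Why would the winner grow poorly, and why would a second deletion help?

Scores are relative, so slow growth can look spectacular when most mutants cannot grow. That may explain the mismatch, or insertion mutants may truly grow better, for example through cross-feeding. Why Ralstonia needs both deletions is unconfirmed. They might derepress different pathway enzymes.

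Keep the single if it suffices. Otherwise, compare lag, rate and final density for the double, both singles and wild type before dropping either gene.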